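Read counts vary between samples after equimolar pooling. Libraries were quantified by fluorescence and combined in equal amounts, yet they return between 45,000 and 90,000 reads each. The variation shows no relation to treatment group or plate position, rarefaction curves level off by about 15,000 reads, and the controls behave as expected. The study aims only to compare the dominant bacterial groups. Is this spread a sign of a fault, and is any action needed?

No, this is not a fault, and no laboratory work needs repeating. A twofold spread is normal for an equimolar pool. Fluorescence measures all double-stranded DNA rather than only sequenceable molecules, and small differences in pipetting and clustering efficiency account for the rest.

Even the smallest library has three times the depth at which the curves level off, and the variation is unrelated to treatment, so it should not bias the comparison.

The analysis can proceed as usual:

- For plots of the dominant groups, convert counts to relative abundances.
- For diversity comparisons, rarefy to the lowest count remaining after filtering, which retains every sample.
- For differential abundance tests, supply unrarefied counts to a method such as ANCOM-BC2 or ALDEx2, which allows for unequal depth.

Reporting the range and median of reads per sample in the methods is sufficient.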